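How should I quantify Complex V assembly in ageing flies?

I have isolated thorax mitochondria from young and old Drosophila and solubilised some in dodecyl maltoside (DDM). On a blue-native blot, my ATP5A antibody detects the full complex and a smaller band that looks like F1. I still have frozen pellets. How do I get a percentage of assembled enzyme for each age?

Best answer: Run fresh extracts on high-resolution clear-native PAGE and take your percentages from that blot. The Coomassie G-250 in blue-native gels can pull F1 off Fo, making finished enzyme look unassembled. Trying another detergent cannot rule this out, because the dye remains. The evidence is qualitative and the loss may differ between ages, so no correction factor will rescue your blot.

Extract both groups at one DDM-to-protein ratio, titrating from 1–2.5 g per gram. Load 5–10 µg with glycerol and Ponceau S on a 3–12% gel, using no Coomassie anywhere. For the cathode, use 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM. For the anode, use 50 mM bis-tris-HCl. Keep both near pH 7.0, run at 4°C and stop before the front escapes.

Probe for ATP5A, divide holoenzyme signal by whole-lane signal and multiply by 100 for a semi-quantitative percentage. To check your flies, split an extract between both gel systems. F1 seen only with Coomassie is probably an artefact.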